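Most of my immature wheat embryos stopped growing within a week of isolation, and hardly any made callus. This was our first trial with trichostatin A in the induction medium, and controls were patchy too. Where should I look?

Look first at embryo stage and donor plant health, since the controls struggled too. Use translucent embryos about 1 to 1.5 mm long, roughly 12 to 16 days after anthesis, from unstressed plants.

Next, check handling. Sterilise intact grains, rinse well, remove the embryo axis and plate immediately, scutellum up. Culture in darkness at 25 °C on fresh MS with 2 mg/L 2,4-D.

Trichostatin A may have added toxicity. Once controls grow reliably, try 0.1, 0.5 and 1 µM for 24 to 48 hours, with matched DMSO at 0.1% or less.

Before that, compare your cultivar with Fielder, with and without DMSO. If only Fielder grows, suspect genotype. If only DMSO plates fail, reduce the solvent. If everything fails, remake the medium and try new donors.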